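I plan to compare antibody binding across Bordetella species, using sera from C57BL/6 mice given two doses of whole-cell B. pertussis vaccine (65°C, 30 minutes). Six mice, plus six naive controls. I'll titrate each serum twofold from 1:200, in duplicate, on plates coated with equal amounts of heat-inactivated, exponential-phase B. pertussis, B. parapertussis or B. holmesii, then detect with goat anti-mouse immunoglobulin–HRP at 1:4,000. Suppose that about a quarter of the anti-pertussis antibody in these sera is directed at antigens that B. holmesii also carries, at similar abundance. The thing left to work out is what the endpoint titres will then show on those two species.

I start from what endpoint ELISA assumes. It was developed with soluble antigens and relies on epitopes surviving coating and remaining accessible, so that signal at high dilution tracks antibody concentration. Do heated whole bacteria meet those conditions?

Heat could destroy shared epitopes, but the vaccine was itself heated to 65°C, so these antibodies were largely raised against structures that survive such treatment. With comparable heating of the coating cells, I expect little selective loss. Shifting the result by one dilution would require losing about half of the shared binding while sparing the rest, which seems unlikely.

Whole cells could also hide antigens beneath surface polysaccharide. That matters most on intact, live bacteria, whereas heating and adsorption tend to expose antigens, and I have no specific reason to assume substantial masking on these B. holmesii plates.

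I therefore expect B. holmesii titres about fourfold lower than B. pertussis titres, or two twofold steps, with individual sera typically differing by one to three steps. For illustration, 1:25,600 on B. pertussis would correspond to about 1:6,400 on B. holmesii. The curves may converge at 1:200 if the signal saturates, but the endpoints should separate, and naive sera should remain near background.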